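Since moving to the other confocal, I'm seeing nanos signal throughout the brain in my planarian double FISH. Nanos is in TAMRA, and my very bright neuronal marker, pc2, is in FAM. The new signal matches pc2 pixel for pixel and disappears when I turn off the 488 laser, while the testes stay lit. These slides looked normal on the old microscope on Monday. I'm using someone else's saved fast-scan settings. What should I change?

Switch to sequential scanning. Those fast settings almost certainly fire both lasers together, letting the tail of your bright FAM emission bleed into the TAMRA detector.

Set up one track with only the 488 laser, collecting about 500 to 540 nm, and another with only the 561 (or 543), collecting about 575 to 630 nm. Switching between lines is usually enough and keeps things quick. Lower the 488 power until pc2 no longer saturates.

Reimage the same slide, and the pc2 pattern should vanish from the nanos channel while the testes stay lit. If it lingers, check that the 488 isn't still enabled in the TAMRA track. You don't need to restain, but save your own settings and retake any images you plan to score for coexpression.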